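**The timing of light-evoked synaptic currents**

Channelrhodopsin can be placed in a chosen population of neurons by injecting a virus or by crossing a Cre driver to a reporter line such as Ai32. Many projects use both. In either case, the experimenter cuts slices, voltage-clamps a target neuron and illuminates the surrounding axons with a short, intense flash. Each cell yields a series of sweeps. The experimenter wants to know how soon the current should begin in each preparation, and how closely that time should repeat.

Make two separate predictions. For a direct connection under strong wide-field light, mean latency may be longer with the reporter allele, while jitter should be similarly low with both routes.

It is tempting to assume that weaker expression makes responses both late and erratic, but this tends to overestimate jitter. Adding a constant c to every latency L raises the mean by c and leaves the spread untouched:

SD(L + c) = SD(L).

The likely explanation is that weakly expressing axons reach threshold later but still dependably, and that summation over many axons smooths what variation remains. Jitter then mostly reflects the pathway, which the preparations share.

To test the predictions, first match the recording conditions. For inhibitory currents, suitable settings are 1 ms blue flashes at about 5 mW/mm², delivered every 30 seconds at 32–34°C, with ionotropic glutamate and GABA-B receptors blocked. Next, measure L from flash onset to current onset in individual sweeps, since averaging conceals variation. Calculate a mean and a standard deviation for each cell, and plot L against sweep number to detect drift. A declining amplitude does not necessarily disturb timing.

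Estimate the offset from pilot recordings. Compare the per-cell means and the per-cell standard deviations in separate Mann–Whitney tests, and give confidence intervals. Report latency by route even where other properties are pooled.

A late response does not by itself reveal an extra synapse. Compare it with an established monosynaptic connection studied using the same route, where matching latency and low jitter support direct transmission. If jitter is high or failures occur, vary the light power and consider polysynaptic recruitment.

Support for equal jitter is limited to one pathway, and lower expression is an inferred cause. Small differences remain possible, and near-threshold light, sparse inputs or other opsins call for a fresh check.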